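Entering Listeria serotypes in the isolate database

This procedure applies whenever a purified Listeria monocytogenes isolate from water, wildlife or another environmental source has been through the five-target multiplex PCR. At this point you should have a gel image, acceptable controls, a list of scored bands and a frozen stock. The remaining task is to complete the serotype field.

1. Treat prs plus LMOf2365_2059 alone as provisional. Besides 1/2b, 3b and 7, it fits a 4b clone lacking LMOf2365_1900 (ST782) and 1/2a strains that lost lmo0737 and gained LMOf2365_2059.
2. Do not repeat the PCR for confirmation, because unchanged genes give unchanged bands.
3. Obtain core-genome clustering with serotyped references, down to the clone, or complete O and H serology. These methods work independently of the markers.
4. Enter the serotype only afterward. Meanwhile, use "PCR profile IIb, serotype unconfirmed," so that nobody counts the isolate as 1/2b.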